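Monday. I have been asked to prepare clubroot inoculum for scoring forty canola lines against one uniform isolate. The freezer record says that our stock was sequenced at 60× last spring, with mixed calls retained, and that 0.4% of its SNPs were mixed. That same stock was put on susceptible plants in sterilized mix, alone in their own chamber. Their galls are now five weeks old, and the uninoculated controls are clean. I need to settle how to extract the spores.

Most people would blend the galls, filter and count the spores. Is there a reason not to? Blending gives a mixture when the galls contain several genotypes. In that case I would raise isolates from individual washed host cells, which usually come out nearly pure and establish much more readily than single spores. But these galls grew from a stock already verified at 0.4% mixed calls, with no other source of infection. There is nothing I need to separate. I will blend, filter, adjust the concentration and inoculate as usual.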